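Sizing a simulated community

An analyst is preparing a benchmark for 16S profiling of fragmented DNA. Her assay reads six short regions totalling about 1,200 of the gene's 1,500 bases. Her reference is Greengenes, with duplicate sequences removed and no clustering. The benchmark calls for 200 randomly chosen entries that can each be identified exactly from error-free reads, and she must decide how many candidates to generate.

Coverage suggests that most candidates will qualify, but only about 40% will, versus about 20% with V4. Extra regions shrink groups of near-identical references, yet usually leave a neighbour that differs only in unread bases.

Preferably, predict the reads for the whole database and count p, the fraction of entries that amplify and have a combined pattern shared with no other. Otherwise, start near 0.39. For 99% assurance, choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 200. This means about 585 candidates, or about 655 using 0.35 to allow for different primers.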